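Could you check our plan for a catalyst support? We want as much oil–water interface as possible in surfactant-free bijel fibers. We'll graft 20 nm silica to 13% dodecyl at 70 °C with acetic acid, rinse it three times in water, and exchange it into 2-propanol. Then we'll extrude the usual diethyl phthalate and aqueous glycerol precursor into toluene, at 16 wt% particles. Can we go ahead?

Nearly. Your plan treats rinsing and a new solvent as a fresh start for the particles. Yet a solid can arrive in an organic liquid with its charge still reflecting the water it came from, so an earlier reagent goes on influencing steps in which it has no intended role.

For you, that reagent is acetic acid. Three rinses leave the dispersion at about pH 3, and the resulting fibers have pores of roughly 10 µm. Interfacial area per volume varies inversely with domain size, so you would get around a tenth of the area available, and might dismiss bijels as poor supports.

Bring the silica to pH 8 while it is still in water. Add 0.1 M NaOH gradually, going by the electrode and not by a calculated volume. Then spin down and redisperse twice in 2-propanol, to 30–40 wt% solids. At your grafting level this gives sub-micrometer domains, although wetting measurements hardly change. We don't know why greater ionization goes with finer structure, so don't chase extra area with extra base. Stop at 8, comfortably short of the dissolution that begins above 10.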